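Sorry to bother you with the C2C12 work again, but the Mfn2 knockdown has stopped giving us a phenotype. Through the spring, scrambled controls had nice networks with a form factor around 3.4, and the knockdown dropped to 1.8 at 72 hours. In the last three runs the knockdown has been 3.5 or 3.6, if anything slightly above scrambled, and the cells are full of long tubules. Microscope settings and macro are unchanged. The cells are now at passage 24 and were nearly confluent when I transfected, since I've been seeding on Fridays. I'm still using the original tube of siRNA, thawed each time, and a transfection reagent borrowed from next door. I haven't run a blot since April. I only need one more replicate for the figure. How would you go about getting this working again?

Most likely you are no longer knocking Mfn2 down. Nearly confluent C2C12 cells transfect poorly, and over another 72 hours they can start differentiating, which raises Mfn2 and lengthens mitochondria. The borrowed reagent is my next suspect, especially if it is meant for plasmids, followed by the repeatedly thawed siRNA. I wouldn't read anything into 3.5 versus 3.4.

Since you need just one replicate, I would fix everything at once. Thaw an early vial, passage it twice without exceeding about 70% confluence, and get fresh siRNA of the same sequence plus the reagent you used in spring. Store the siRNA at 20 µM in single-use aliquots. Seed on Monday, transfect on Tuesday at 30 to 40% confluence or your spring density, and image on Friday. Keep your original doses, but if those are uncertain, 20 nM siRNA with 5 to 7.5 µL RNAiMAX per well of a six-well plate is a reasonable start.

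Include sister wells for an Mfn2 blot at 72 hours, looking for at least 70% loss, and run leftover April lysate alongside if you have it. Any material from the last three runs is also worth blotting now, as it would confirm the diagnosis while the cells recover.

If Mfn2 stays high, test a validated positive control siRNA by qPCR at 24 to 48 hours. If that fails too, delivery is the problem, and I would try reverse transfection. If it works, switch to a second Mfn2 siRNA. Should Mfn2 be depleted but the tubules persist, check for differentiation with myogenin and test for mycoplasma.

Set your knockdown cutoff before looking at the images, and keep the three failed runs on record with the reason for excluding them. I would also set up two independent transfections a few days apart and include both if they pass, so one mishap doesn't cost you another week.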